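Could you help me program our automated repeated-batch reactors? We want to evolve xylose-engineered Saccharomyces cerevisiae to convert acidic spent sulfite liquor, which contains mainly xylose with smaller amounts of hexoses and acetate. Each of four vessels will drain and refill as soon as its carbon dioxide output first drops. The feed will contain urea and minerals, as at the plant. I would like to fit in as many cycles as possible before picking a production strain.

Your refill trigger is the first fall in carbon dioxide, which can come when the hexoses run out and the xylose is still there. The feed matters too. Passaging on urea and minerals gives tolerant but thin cultures that can leave nearly all the xylose, apparently because they stall too early for its use to be selected. Supplying yeast extract afterwards does not restore consumption.

1. Add 10 g/L yeast extract to all four feeds, and block draining until OD600 is around 20 or higher. Verify the density on diluted samples. This pairing yields some lines that consume xylose on plant nutrients as well.
2. Keep the vessels independent, and increase the liquor from 10–20% toward 90% whenever lag and yield settle.
3. Screen clones from each vessel in 80% liquor with urea and minerals. Score final density alongside lag, and expect some to fare poorly.
4. Choose among the best by measuring xylose disappearance in liquor with the plant's nutrients and pH.

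Accept fewer cycles, and change the feed and trigger before the first run.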